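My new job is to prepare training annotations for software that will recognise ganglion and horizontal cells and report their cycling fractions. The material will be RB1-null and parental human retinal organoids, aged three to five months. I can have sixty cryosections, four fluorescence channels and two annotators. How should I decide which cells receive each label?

It would be easy to let one familiar stain define each class. But that would export a definition from normal tissue to a mutant one, and a marker's reputation says nothing about cell states that nobody examined. I remember that Cdh5, treated as a badge of vessel lining, is also expressed by nerve sheaths in mouse skin, so deletions aimed at vessels hit both.

My badges would be SNCG and PROX1, and in RB1-null organoids the proliferating cone precursors are known to carry both. Two annotators could agree perfectly and still teach the software that tumor cells are dividing neurons. It would report expansion where single-cell profiles show a falling share.

I need evidence against cone identity within each annotated cell. Another neuronal marker might be shared, and a tumor outline from the next section won't resolve individuals. Each section will therefore get a nuclear stain, Ki67, either SNCG or PROX1, and RXRγ. Since this scheme hasn't been benchmarked, I'll pilot it, trying CRX or OTX2 if control neurons are excluded and confirming tumor labelling. Working through z-stacks, we'll label lineage-positive, cone-negative cells as candidate neurons, and give double-positive cells their own cone-like class.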